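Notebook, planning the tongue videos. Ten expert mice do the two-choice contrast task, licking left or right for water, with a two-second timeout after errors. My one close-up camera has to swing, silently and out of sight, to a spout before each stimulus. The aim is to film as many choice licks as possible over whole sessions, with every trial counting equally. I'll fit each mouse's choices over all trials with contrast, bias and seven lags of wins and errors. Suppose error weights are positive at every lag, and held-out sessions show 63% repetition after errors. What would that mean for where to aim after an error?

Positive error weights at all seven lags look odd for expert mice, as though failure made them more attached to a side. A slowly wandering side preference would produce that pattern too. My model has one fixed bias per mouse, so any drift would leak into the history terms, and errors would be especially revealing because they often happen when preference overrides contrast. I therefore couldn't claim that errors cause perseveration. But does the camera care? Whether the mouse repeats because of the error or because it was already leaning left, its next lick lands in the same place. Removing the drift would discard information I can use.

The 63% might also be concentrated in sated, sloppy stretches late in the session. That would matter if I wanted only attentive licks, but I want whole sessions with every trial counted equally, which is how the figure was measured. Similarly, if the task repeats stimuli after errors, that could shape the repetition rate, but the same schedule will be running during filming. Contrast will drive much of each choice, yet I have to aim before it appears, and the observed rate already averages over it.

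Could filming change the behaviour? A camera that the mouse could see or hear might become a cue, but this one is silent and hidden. The two-second timeout will be the same during filming, so any effect it has is already in the measured rate. Overfitting seven lags doesn't explain the result either, since the repetition is a direct count from sessions the fit never saw.

If I were asking how an attentive mouse responds to a mistake, pooling would be a real risk. Disengaged runs on one side supply many of an expert's errors and could hide a tendency to switch, so I would need to separate engaged from disengaged trials first. My camera has to film those runs too, and each of their licks counts as much as any other. The pooled rate is therefore the one I need.

After an error I'll aim at the spout the mouse just licked, swinging there if the camera was on the other side. I expect to catch about 63% of those next choices, against 37% at the opposite spout, with some variation between animals.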